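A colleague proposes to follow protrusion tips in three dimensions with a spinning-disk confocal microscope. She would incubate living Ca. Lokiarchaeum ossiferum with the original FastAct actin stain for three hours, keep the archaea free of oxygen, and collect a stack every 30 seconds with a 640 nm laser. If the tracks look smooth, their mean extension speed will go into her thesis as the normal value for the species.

Tracks like these come from cells that have been stained, incubated and repeatedly illuminated, and smooth motion can still be slow motion. Under LED imaging, FastAct-labelled L. ossiferum protrusions keep rearranging, yet their measured growth is roughly half that of unstained ones. The cause is unsettled, but if the slowing carries over to her confocal, the thesis would understate normal growth.

She should keep the stacks for locating actin. For the normal value, she should film unstained, anoxic cells from the same culture by differential interference contrast, and divide the length gained by in-focus protrusions by the time elapsed.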